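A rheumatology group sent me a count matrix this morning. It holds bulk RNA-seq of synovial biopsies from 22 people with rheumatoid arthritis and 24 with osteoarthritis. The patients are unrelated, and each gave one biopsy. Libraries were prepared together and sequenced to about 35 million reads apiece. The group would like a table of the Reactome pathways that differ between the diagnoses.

This calls for gene-set enrichment analysis (GSEA), and I need to choose what to permute. Shuffling sample labels goes wrong when replicates are nearly identical, as cultures of one cell line can be. With dispersion around 0.01 or less, signal-to-noise scores keep growing with read count, and a few abundant, changed genes can make an ordinary set look enriched.

These biopsies each come from a different, unrelated person. I expect dispersions above 0.1, where differences between people outweigh counting noise beyond a few tens of reads. Abundant genes get no special advantage, so the usual phenotype permutation is appropriate.

I will normalize by median of ratios, score each expressed gene as (μ1 − μ2)/(σ1 + σ2) from the group means and standard deviations, and shuffle the diagnoses 1,000 times. The edgeR dispersions and a plot of score against count will go in the routine quality report. There are plenty of patients to shuffle, and doing so preserves the correlation between genes, which gene-set permutation would ignore. The table will list pathways with a false discovery rate below 0.05.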